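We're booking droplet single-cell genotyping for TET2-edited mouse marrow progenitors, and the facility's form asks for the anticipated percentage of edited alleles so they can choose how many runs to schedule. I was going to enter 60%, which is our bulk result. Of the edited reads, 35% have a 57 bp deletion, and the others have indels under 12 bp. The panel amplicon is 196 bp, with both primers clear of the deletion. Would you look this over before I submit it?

A deletion longer than about 40 bp can be heavily under-reported in a short droplet amplicon, even when it spares both primers. Yours leaves a 139 bp product, well below the roughly 170 bp where I start to worry. Such products seem to return too few reads per cell to be called reliably.

Enter 39% on the form. That is your bulk rate with the long deletion taken out, 0.60 × (1 − 0.35), and it assumes that the missed alleles are scored as wild type. Explain that actual editing is still around 60%, but have the runs scheduled on 39%.

Before committing all the material, ask for a small run alongside bulk sequencing of the same harvest. Plot allele frequency against indel length for each. If the small indels agree and the 57 bp deletion falls short, keep the lower estimate, examine the raw junction reads and uncalled cells, and treat zygosity calls with caution. If the deletion is fully represented, use 60%. This behavior has not been widely characterized, so your own check should have the last word.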